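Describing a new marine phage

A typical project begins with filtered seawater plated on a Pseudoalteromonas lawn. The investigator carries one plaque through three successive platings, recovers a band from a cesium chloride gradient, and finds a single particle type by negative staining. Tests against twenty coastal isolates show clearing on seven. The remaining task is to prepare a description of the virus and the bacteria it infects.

Establish the number of genomes before attributing any trait to one virus. Phages of equal density and appearance may differ entirely in sequence, and successive platings do not always part them. The evidence is sparse and gives no failure rate. Until the stock is checked, attribute clearing to the stock and state that it could be mixed.

1. Sequence DNA from nuclease-treated particles of the tested stock, and assemble all clean reads de novo.
2. Review every viral contig, its coverage and the unmapped reads. Each circular assembly with its own terminase, portal and capsid genes indicates a phage. When one accounts for essentially all viral reads in a deep run, mixture tests are unnecessary.
3. When several appear, screen fresh single-plaque lysates with primers unique to each. Propagate and resequence those with one marker, or report co-occurrence if the markers remain linked.
4. Check these genomes for lysogeny genes, and test the uninfected host for a prophage with the same primers.
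5. Verify each host by dilution plating, adding genome-specific quantitative PCR for mixtures to identify the replicating member.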